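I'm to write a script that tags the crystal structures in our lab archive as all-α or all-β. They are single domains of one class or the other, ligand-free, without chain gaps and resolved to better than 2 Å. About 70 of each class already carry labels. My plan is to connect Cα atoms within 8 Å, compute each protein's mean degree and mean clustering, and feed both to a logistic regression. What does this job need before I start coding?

The 8 Å needs to change. At 7.0–8.5 Å the classes overlap on these averages, and I'd blame the features for something the cutoff does. They separate near 5.5 Å, but only in a narrow window that is gone by 5.0 Å. I'll therefore score 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å on held-out families. If the window is too tight, I'll test linking only chemically interacting residues, which has a wider working range. If accuracy stays high around the best cutoff, I'll tag the archive with it and record the window.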